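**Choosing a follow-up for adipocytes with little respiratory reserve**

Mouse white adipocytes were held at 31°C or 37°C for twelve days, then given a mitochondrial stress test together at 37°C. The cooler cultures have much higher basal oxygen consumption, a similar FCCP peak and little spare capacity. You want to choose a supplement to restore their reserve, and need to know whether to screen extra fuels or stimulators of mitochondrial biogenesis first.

**Possible cause.** There may be no deficit to rescue. Warming cool-adapted adipocytes to 37°C can conceal a maximum that exceeds the controls' at 31°C. Their basal increase, roughly 2.5-fold, appears at either temperature, so the warm trace makes adaptation look like exhaustion.

**Remedy.** Postpone the screen and check its premise.

1. Run both cultures side by side at 31°C, and matching wells at 37°C. First equilibrate for about 90 minutes at the assay temperature without CO2.
2. Titrate FCCP in each condition, starting from 1 µM.
3. Subtract each well's rotenone/antimycin-resistant rate and normalize to DNA. Calculate reserve as maximal minus basal respiration.
4. Compare cultures within each run, and test the culture-by-assay temperature interaction for each parameter.

**Decision.** If the adapted cells show a higher maximum and no reserve deficit at 31°C, drop the rescue screen. Consider supplements only if the deficit persists there. Until then, record capacity and reserve as unresolved. Evidence for this masking comes from one laboratory's mouse cultures, so let your own measurements decide.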